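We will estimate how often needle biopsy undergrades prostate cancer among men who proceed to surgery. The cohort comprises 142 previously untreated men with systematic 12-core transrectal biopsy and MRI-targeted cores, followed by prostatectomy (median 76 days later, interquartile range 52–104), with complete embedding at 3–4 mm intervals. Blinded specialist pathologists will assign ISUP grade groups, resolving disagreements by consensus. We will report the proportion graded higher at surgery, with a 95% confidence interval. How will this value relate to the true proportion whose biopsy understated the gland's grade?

Your estimate depends on whether the prostatectomy grade fairly represents the gland on the day of biopsy. One way it might not is that the cancer progresses during the wait, so that a correct biopsy gets counted as an undergrade. To matter, that would have to happen in perhaps seven or more of your 142 men, adding five percentage points. Grade progression generally takes years, and your median interval is about eleven weeks in untreated men, so the contribution should be very small.

The surgical specimen could also miss a high-grade focus, which would push the estimate down. Complete embedding at 3–4 mm leaves some tissue unseen between sections, but the foci that escape are tiny and would seldom change the assigned grade group. This is far more thorough sampling than the cores provide.

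Grading itself can create disagreement, particularly at the boundary between groups 2 and 3. Blinded specialist consensus should limit that. It is worth specifying whether you use the highest or global biopsy grade, and how you handle separate nodules and minor pattern 5, because those choices define what counts as an upgrade. With consistent rules, I would expect residual misclassification to be smaller than your sampling uncertainty.

Your value should therefore be a good, approximately unbiased estimate of the true proportion undergraded among men who proceed to surgery after combined systematic and targeted biopsy. If, for illustration, 25–30% are upgraded, the 95% confidence interval will extend roughly seven to eight percentage points either side, and that will be the main limitation. Selection for surgery does not bias the result, because those men are the population you set out to describe. I would go ahead as planned.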